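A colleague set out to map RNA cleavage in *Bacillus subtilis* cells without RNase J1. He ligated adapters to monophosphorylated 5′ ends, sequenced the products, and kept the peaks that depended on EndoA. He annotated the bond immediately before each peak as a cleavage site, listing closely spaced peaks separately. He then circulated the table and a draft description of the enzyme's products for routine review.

Placing a cut directly before each peak is standard practice, but it assumes that the sequenced end is the one the nuclease made. EndoA produces 5′-hydroxyls, which this library cannot capture. The reads come from fragments that an unidentified activity has since shortened by two nucleotides, leaving a monophosphate. His leading peaks therefore probably mark +3, with the true +1 nearly empty. Their dependence on EndoA does not validate the coordinates, because trimmed products also require the initial cut.

He should move each cluster's first site 2 nt upstream and look for the EndoA recognition motif there. Nearby downstream peaks need inspection before they count as separate cuts, since trimming can repeat. The draft should not describe the monophosphates as direct EndoA products.

The most useful confirmation is to sequence the same RNA by an end-enriched method using cDNA circularization, which should show the original ends. He should also confine the correction to this background, as the same offset cannot be assumed in wild-type cells or other species.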